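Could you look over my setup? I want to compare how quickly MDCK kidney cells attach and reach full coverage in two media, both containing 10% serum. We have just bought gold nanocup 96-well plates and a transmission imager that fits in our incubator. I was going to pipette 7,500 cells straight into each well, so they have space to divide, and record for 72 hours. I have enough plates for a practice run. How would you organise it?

Spend the practice run on surface coating and cell number. Your sensor responds only close to the gold, and serum may not hold the cells there well enough. With just 7,500, you could get scattered, faint signals in both media.

My first candidate would be 100 µg/mL polyethyleneimine (PEI), whose positive charge promotes spreading, with 20,000 cells per well. That advice comes from Caco-2, and not every lab sees an improvement. Run it beside bare gold, collagen IV and poly-L-lysine, with PEI doses and cell numbers on either side. Keep the lowest dose that reliably saturates the signal without harming cells.

To coat, leave 50 µL of sterile solution in sample and blank wells for two hours at 37°C. Wash twice with sterile water, as unbound PEI is toxic. Take a separate baseline in each warm medium, seed in 100 µL, and image every 15 minutes. Subtract the matching cell-free background and confirm any plateau by staining. Retain some uncoated wells, since PEI could conceal an attachment difference between your media.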